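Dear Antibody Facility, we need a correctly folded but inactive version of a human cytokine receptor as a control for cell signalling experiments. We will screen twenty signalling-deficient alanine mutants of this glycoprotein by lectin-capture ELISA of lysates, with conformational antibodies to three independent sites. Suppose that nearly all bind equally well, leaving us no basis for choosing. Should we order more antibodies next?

Dear colleagues,

More antibodies would give you more views of the same processed sample. When everything passes a test, the preparation may have erased the differences, and new probes would then inherit the problem.

Your control has to be folded in cells, but you would be choosing it after solubilization and enrichment. Under those conditions, mutants can bind well even though they look globally misfolded by cell staining. This doesn't affect every region, and its cause is unresolved. You could nevertheless pick a structurally damaged receptor and present it as a clean signalling defect.

Since lysate binding alone can't establish that the fold is preserved, try your existing panel on membrane-associated receptor. First check that the ELISA is in its linear range, as excess reagent could hide partial losses. Then send all twenty for flow cytometry of fixed, permeabilized cells, with mock and wild type. We will set aside those expressing below about 40%, and flag any with all three antibodies below 50% of wild type. Choose among those retaining binding in both formats, and confirm that your choice reaches the cell surface.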